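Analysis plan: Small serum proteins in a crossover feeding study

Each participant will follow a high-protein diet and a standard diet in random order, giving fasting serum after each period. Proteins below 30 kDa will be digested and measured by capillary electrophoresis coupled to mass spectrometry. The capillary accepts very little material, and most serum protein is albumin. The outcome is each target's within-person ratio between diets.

Samples will be depleted with 60% acetonitrile after dilution in water alone. Electrophoresis buffer and saline are excluded at this stage, because added salt causes small proteins to precipitate in the same solvent range as albumin. A milder 50% would deplete incompletely. Urea is also excluded, since it may solubilise albumin and acetonitrile is itself partly denaturing.

Each 50 µL of serum will receive 50 µL of water followed by 150 µL of acetonitrile. Mixed tubes will undergo 10 minutes of bath sonication at 20 °C and 10 minutes of centrifugation at 12,000 × g. Supernatants will be vacuum-dried.

Because this separation is not established for every target, a pilot will cover 45–70% at five-point intervals, with gels and individual immunoblots of both fractions. The lowest percentage that clears albumin and preserves the targets will be fixed. If none qualifies, dilution with water will be increased.

Recovery will be estimated from intact proteins added before and after precipitation. Paired log ratios will be analysed only for validated targets and reported alongside replicate variability.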